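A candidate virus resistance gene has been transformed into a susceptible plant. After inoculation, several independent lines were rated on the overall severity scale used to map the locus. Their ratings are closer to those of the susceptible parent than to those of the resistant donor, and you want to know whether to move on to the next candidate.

Rescore before dropping it. A single gene may lower virus tenfold and suppress one symptom while another persists and dominates the overall rating. Rate each symptom separately, blind, against same-line mocks, and never merge the ratings. Test each against susceptible controls without demanding the donor's health. Measure virus by qPCR and divide control load by line load. Reproducibly less virus plus at least one milder symptom in independent lines indicates resistance, with remaining symptoms reported as incomplete protection. Evidence for this pattern is narrow, so check which symptom tracks load in your plants.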